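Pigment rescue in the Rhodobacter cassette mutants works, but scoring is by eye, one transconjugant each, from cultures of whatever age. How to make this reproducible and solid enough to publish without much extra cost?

Replace scoring by eye with an absorbance measurement, using three independent transconjugants per construct grown to the same stage. You need little more than solvent and a spectrophotometer.

1. Streak purify the transconjugants, ideally from separate matings, check the cassette and plasmid by PCR, and freeze stocks. Include wild type and mutant carrying empty vector so that everything gets the same antibiotic.

2. Start from fresh plates and dilute precultures to an OD of about 0.05. Fix the medium, flask size, fill volume and shaking, because oxygen strongly represses pigment synthesis. Semiaerobic growth in the dark at 30 °C, with flasks about 80% full, suits even mutants that cannot photosynthesize.

3. Harvest at a set density in late exponential phase. Measure turbidity at 660 to 700 nm, where the pigments interfere little.

4. Pellet 1 to 2 mL, extract with 1 mL of cold acetone and methanol (7:2) in dim light, and spin. Repeat if the pellet is still colored. Read promptly in glass or quartz, at 770 nm for bacteriochlorophyll and around 480 nm for carotenoids, and normalize to culture OD and volume.

5. Repeat on three days. Plot each clone's mean as a percentage of wild type, treating repeat readings of one culture as technical replicates. Compare strains by ANOVA with day as a block, and add a photograph of equal cell pellets.

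If your mutations affect the light-harvesting complexes, scan whole cells from 400 to 900 nm instead, suspended in about 60% sucrose to reduce scattering. For carotenoid mutants, scan the whole extract spectrum, since peaks may shift.

Where a cassette could silence downstream genes, the plasmid may recombine into the locus and restore them too, even in every clone. How often is uncertain, so check for repair with primers outside the cloned region and for integration by vector-to-chromosome PCR, and run RT-qPCR on a downstream gene in the assayed cultures. If its expression returns, rescue implicates only the operon.

Should rescue prove partial, plate with and without antibiotic to check for plasmid loss. If the plasmid is stable and the gene lies in an operon, suspect cassette polarity and include the downstream genes in the construct. You can freeze pellets at minus 80 °C in the dark and extract them together, which saves time and reduces variation.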